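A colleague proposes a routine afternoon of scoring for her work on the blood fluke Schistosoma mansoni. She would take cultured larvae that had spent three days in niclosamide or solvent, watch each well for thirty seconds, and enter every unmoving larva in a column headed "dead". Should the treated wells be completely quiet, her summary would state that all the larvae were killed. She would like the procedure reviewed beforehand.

That column records motility inhibition. In newly excysted Italian-strain Fasciola hepatica, niclosamide stops all movement, yet most juveniles stain alive three days in. If schistosomes respond likewise, which needs checking, her summary would greatly exaggerate killing.

She should wash the scored larvae and try fluorescein diacetate (0.5 µg/mL, green for viable) with propidium iodide (4 µg/mL, red for dead) for 20 minutes at 37°C in darkness. Solvent-only larvae must read green and heat-killed larvae red, or the stain needs fixing first. She should write "killed" only for red-only counts above solvent levels across replicate wells.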